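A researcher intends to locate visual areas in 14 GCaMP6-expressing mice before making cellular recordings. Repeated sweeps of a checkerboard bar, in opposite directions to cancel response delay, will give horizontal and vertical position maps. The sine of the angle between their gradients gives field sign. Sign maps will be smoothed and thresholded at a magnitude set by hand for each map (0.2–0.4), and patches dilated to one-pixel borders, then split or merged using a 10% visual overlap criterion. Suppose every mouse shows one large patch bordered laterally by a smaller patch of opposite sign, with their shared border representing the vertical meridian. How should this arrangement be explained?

Field sign tells you whether a piece of cortex maps visual space with one handedness or its mirror image. If azimuth reverses at a border while elevation continues in the same direction, the sign flips. The question is whether anything in the preparation or processing could manufacture that reversal.

GCaMP6 buffers calcium and slows the response as well as reporting it, and blood absorbs some of its fluorescence. The checkerboard drives those vascular changes along with the neurons. However, opposite sweeps cancel the shared delay, and vascular artefacts tend to follow vessels. They would have to reverse a position gradient across a whole patch, in the same place in 14 mice, which is implausible.

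The processing also has side effects. Smoothing blends opposite signs towards zero, the hand-set threshold trims patch edges, and dilation fills the gaps, making borders look sharper than they were measured. The overlap rule can change how same-sign territory is divided. These steps can move an edge or alter the count of small areas, but changing a magnitude threshold from 0.2 to 0.4 cannot turn positive into negative. Nor would it make the border coincide with the vertical meridian, which comes from the position map itself.

You should explain the arrangement as primary visual cortex, V1, adjoined by the lateromedial area, LM, often considered the mouse counterpart of V2. Moving laterally across V1, preferred positions progress from the periphery towards the vertical meridian, then reverse and head back towards the periphery in LM. The two areas thus hold mirror-image maps of the contralateral field, with LM's compressed into less cortex, and neurons on either side of the border view neighbouring parts of space. This is a sound basis for targeting recordings, with cells right on the border assigned less confidently.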